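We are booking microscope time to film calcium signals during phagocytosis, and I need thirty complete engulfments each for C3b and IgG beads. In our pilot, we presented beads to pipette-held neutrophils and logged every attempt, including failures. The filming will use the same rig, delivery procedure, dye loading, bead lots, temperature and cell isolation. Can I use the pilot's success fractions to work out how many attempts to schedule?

Yes, you can. Such fractions cause trouble when they are carried over to cells meeting beads in suspension, where bound C3b beads often remain outside despite being readily engulfed from a pipette. Predicting that behavior would take a freely mixed assay with external fluorescence quenched. Your filming uses the same delivery as your pilot, so any encouragement the pipette gives the cells will be present both times.

For each coating, divide completed engulfments by all attempts to obtain p. The expected number of attempts is 30/p. Booking exactly that many would leave you short roughly half the time, so allow a margin. Take a lower confidence limit for p, and use the binomial distribution to find the smallest number of attempts that gives a 90% chance of at least thirty successes. Multiply by your time per attempt, then add setup time and an allowance for unusable movies.

Spread both coatings across donors and days, since cell preparations vary, and update p after the first sessions.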